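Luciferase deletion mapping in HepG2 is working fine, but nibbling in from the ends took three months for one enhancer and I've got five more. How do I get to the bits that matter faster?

Order synthetic variants and test all five enhancers in parallel.

1. Choose a 300 to 500 bp core for each using conservation and ENCODE HepG2 accessibility and ChIP data, and check that it retains activity.
2. Scramble successive 25 to 30 bp blocks, which preserves spacing, checking that you create no new motifs.
3. Assay in 96-well triplicates with Renilla, including wild type and empty vector on every plate.
4. Mutate motifs within the hits, singly and in pairs, to catch redundancy.

Allow roughly two months for the set. If money is tight, go straight to predicted HNF4A, HNF1, FOXA and C/EBP sites. For single-base resolution, use a saturation mutagenesis MPRA, though setup takes a few months.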